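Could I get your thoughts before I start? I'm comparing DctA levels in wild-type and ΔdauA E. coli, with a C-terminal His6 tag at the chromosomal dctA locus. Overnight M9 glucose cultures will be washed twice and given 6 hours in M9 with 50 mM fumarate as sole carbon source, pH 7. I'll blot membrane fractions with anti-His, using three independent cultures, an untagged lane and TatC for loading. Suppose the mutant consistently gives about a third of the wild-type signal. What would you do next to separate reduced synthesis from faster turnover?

A consistent drop to a third, with TatC steady and the untagged lane blank, reads as less DctA in the membrane without DauA.

Could the tag be responsible? A C-terminal His6 might impair DctA, but both strains carry the same allele at the native locus, and DauA itself is untagged. A general effect on activity or stability would therefore be shared. To create this difference, six histidines would have to make DctA newly dependent on DauA, and nothing here suggests that. Growth on fumarate at pH 7 also relies largely on DctA, so a crippled transporter would be evident in your tagged wild type.

I'd go straight to a shutoff experiment. After the 6 hours in fumarate, add chloramphenicol at about 200 µg/mL and sample equal culture volumes at 0, 15, 30, 60, 120 and 240 minutes. Blot within the linear range and normalize each strain to its own time zero. In parallel, measure dctA mRNA by RT-qPCR and record growth rates, since dilution also removes protein.

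If turnover explains everything, the mutant should lose DctA roughly three times as fast, counting degradation plus dilution. Similar decay with about a third as much mRNA points to reduced synthesis. If both match, pulse-label and pull down DctA to examine translation and loss before membrane insertion.

The reduction stands as a real effect of the deletion, and your tagged strains are suitable for finding its cause.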